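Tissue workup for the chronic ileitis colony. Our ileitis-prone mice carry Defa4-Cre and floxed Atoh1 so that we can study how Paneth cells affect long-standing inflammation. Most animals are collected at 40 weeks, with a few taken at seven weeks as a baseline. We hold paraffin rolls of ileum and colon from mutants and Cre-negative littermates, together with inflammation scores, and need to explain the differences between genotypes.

Count every secretory lineage in the 40-week animals before attributing their scores to Paneth cells. With age, this cross loses secretory cells broadly in the small intestine while sparing the colon, so a clean baseline cannot validate the endpoint.

1. List the driver's intended target and every lineage needing the deleted gene. Defa4-Cre targets Paneth cells, but goblet and enteroendocrine cells also require Atoh1. The longer list gives the possible late loss wherever the driver is active.
2. Write down expectations by age and region, because both affect the reading. At seven weeks, expect selective Paneth loss. At 40 weeks, expect an ileum made mostly of enterocytes. The colon should retain colonocytes, goblet, enteroendocrine and tuft cells, and it normally lacks Paneth cells.
3. Stain for lysozyme, MUC2, chromogranin A and DCLK1. Lysozyme alone looks the same whether one lineage is missing or three.
4. Include each animal's colon as a positive control for the last three markers, so that failed staining is not mistaken for cell loss. Use healthy control ileum for lysozyme.
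5. Count cells per crypt-villus unit at both ages against age-matched littermates, since age and inflammation can themselves alter counts. Add intermediate ages to locate the transition.
6. Assess ileal tuft cells separately. They can develop without Atoh1, so their survival does not show that other lineages are spared.
7. Describe the scores in terms of the cells actually missing. Older mice with broad loss help separate small intestinal from colonic secretory functions.
8. Base Paneth-specific claims on validated young mice, and corroborate them with Cre-activated diphtheria toxin A ablation. Killing recombined cells should leave no mutant clones.

The evidence for this progression is thin, qualitative and drawn from mice overexpressing TNF. Onset is not established, so confirm timing and completeness in our colony.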